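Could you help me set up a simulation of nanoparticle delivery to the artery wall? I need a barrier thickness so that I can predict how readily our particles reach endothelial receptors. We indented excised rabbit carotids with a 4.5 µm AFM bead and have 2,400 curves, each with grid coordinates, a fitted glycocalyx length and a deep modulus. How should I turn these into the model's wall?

Excised endothelium is a patchwork of covered and bare sites, and bare ones still return a false short length and high modulus. Averaging everything would give your particles a thin, continuous barrier that does not exist.

First fit a two-component Gaussian mixture to log length and log deep modulus. Coat your wall in proportion to the long, soft cluster's share, using only its geometric mean length as thickness. Model the remainder separately.

Confirm that mapped labels form patches. Because "bare" only means mechanically undetectable, also test some residual barrier there.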